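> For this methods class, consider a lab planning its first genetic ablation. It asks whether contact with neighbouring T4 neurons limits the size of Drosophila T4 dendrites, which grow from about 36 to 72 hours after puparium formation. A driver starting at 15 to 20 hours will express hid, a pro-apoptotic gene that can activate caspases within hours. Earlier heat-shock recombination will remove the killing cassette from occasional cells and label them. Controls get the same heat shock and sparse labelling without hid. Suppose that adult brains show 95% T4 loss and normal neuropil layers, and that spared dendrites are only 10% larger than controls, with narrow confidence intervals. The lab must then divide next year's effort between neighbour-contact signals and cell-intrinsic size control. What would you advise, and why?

The tempting reading is that removing nearly all neighbours barely changes the dendrite, so its size must be set from within. That requires the neighbours to have been absent while it grew, so I would ask what else could leave the same adult brain.

Could hid have stunted the spared cells and hidden a larger expansion? Their cassette is removed before the driver starts, so they should never make it. Could the survivors still be crowding each other? With one cell in twenty left, some will touch, but most should have lost the bulk of their contacts. General tissue collapse is also an unlikely explanation, given the normal layers, and the narrow intervals argue against a large effect lost in noise.

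Timing is harder to dismiss. The driver starts at 15 to 20 hours and hid can act quickly, which seems to leave a comfortable margin before 36 hours. But those facts tell us when killing could begin. The protein must accumulate enough to overcome the cell's caspase inhibitors, susceptibility can change as neurons mature, and dying processes must then be cleared. The only measurement of loss comes from adults. If most neighbours persisted until 60 or 70 hours, the spared dendrites would have grown in an almost normal crowd, perhaps adding a little afterwards. That would give 95% loss, normal layers and a 10% enlargement even if contact were the main limit on size. The controls cannot separate these histories.

I do not know that death is late, but it is a substantial risk with an untested ablation, and it is cheap to settle. Stain the same genotype at about 36, 48 and 72 hours with a T4 membrane marker, and see whether neighbouring dendrites remain around the spared cells.

My advice is to hold the allocation until that series is done. If neighbours are gone by the start of growth, put most of the effort into intrinsic control, remembering that cues from other cell types remain possible. If they linger, the contact hypothesis is still untested, and earlier killing comes first.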